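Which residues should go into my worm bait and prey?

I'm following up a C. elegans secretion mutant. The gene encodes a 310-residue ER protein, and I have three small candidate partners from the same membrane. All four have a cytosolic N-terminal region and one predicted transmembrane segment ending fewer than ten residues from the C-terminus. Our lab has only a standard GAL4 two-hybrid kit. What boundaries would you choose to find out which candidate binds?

Best answer: Use the whole coding sequences, native stops included, with the GAL4 domains in front. People usually cut off the hydrophobic end to help nuclear entry, but that end can be what holds or orients a partner. You could lose all three interactions that way, whereas tail-anchored proteins left whole can work in an ordinary kit.

Order one additional reverse primer per gene to make a version ending just ahead of the helix. Put everything in both vectors. For each candidate, test whole against whole, each one shortened, and both shortened, swapping bait and prey. Use histidine dropout and the tougher adenine dropout.

Run empty vectors and an unrelated ER protein with the same topology. If that protein also gives colonies, suspect stickiness. A selective signal that vanishes on shortening needs the anchor region, provided the shortened fusion is expressed. Blank plates throughout still leave binding possible.

Nobody has a general success rate for this, so check hits in worms by co-localization and co-immunoprecipitation in both directions.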